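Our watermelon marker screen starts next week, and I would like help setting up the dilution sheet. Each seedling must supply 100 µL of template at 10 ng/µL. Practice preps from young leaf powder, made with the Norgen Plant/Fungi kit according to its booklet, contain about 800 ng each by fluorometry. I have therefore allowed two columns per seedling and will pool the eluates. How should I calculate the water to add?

Change the lysis before fixing the sheet, because one column may be enough. The booklet's 65°C incubation can reduce recovery with this CTAB kit, possibly by dissolving polysaccharides that obstruct silica binding. Without heat, young watermelon leaves should yield roughly 1.5 times as much, which would put you above the 1,000 ng you need.

Vortex up to 100 mg of frozen powder with 500 µL Lysis Buffer L and 1 µL RNase A for 20 seconds. **Incubate for 10 minutes at about 25°C**, inverting two or three times and avoiding a cold bench. Mix in 100 µL Binding Buffer I, ice for 5 minutes, filter for 2 minutes at 20,000 × g, and continue normally.

Support for this comes from only one laboratory. Before reducing your order, halve about ten spare powders by mass, try both temperatures, and estimate the gain as exp(mean(ln(unheated yield / heated yield))).

For the sheet, enter each eluate's own fluorometric concentration, C, in ng/µL. Take 1,000/C µL and add water to 100 µL. Flag anything below 10 ng/µL.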